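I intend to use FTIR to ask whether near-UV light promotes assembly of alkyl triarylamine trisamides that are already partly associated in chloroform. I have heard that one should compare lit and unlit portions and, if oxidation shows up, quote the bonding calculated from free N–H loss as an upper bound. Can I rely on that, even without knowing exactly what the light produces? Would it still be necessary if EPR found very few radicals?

The telling detail is that you are illuminating an easily oxidised core in chloroform. Expect apparent bonding to rise by about 20 percentage points and the neutral UV band to drop by half, with EPR showing only around 5% radicals. Read in the usual way, those spectra could have you announcing assembly that never took place, so a small count does not excuse you from the bound.

You can rely on the bound itself. Bonding cannot account for more than the whole loss, whatever else contributes. The disproportionate response might reflect radical cations sharing charge with several neutral partners, but the limit is valid without that idea.

Divide one solution and illuminate one portion. Take FTIR and UV-Vis-NIR spectra of both without delay, keeping age and temperature equal. Look for additional loss at 3433 cm⁻¹ together with new absorption around 1566 cm⁻¹ and 820 nm. Broad growth near 3200 cm⁻¹ also comes from oxidation products and does not tell you whether they are bonded. Following the new bands alongside EPR counts should lend support to the assignment.

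Next, integrate the free N–H band to get A and compute α = 1 − A/A₀ for each portion, with A₀ representing completely dissociated neutral material at identical concentration and path length. Leave the radical percentage out of this arithmetic, since it does not measure oxidation's contribution. The ordinary interpretation applies only if oxidation bands are absent and growth near 3290 and 1655 cm⁻¹ matches the loss.

Finally, examine both portions by small-angle scattering. It offers a practical check for big, long-lived structures, although a blank result leaves room for small ones.

With oxidation present, give the unlit α as an estimate and the lit α as a maximum, and make the assembly claim only if the structural comparison backs it.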